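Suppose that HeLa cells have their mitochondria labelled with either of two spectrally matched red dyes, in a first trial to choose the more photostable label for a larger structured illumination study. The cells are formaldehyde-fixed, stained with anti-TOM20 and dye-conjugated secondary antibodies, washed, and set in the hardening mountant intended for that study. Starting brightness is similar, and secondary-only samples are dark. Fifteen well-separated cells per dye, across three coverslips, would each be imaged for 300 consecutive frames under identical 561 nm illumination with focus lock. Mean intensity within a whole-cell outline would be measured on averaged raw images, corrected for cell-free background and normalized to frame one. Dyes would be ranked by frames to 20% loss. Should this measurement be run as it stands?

The ranking depends on whether a fall in whole-cell intensity reflects the dye ceasing to emit, so the first concern is whether label could simply move. In live cells, a dye can leave mitochondria yet remain inside the cell outline, hiding the loss of useful signal. Here it is covalently attached to antibodies in fixed, washed cells set in hardened mountant, leaving no appreciable route for redistribution or replenishment. Dark secondary-only samples also exclude substantial nonspecific secondary binding and starting autofluorescence.

Once excited, the dye could bleach, enter a temporary dark state or become a product of another colour. A product outside the detection band counts as loss, while one still detected continues to mark TOM20. Dark states could make the result differ from a ranking of irreversible bleaching alone, but molecules that are dark during consecutive frames are also unavailable for structured illumination. All these processes depend on the chemical surroundings, and the trial uses the mountant intended for the study.

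Unequal exposure is the next possibility. Matched spectra and identical illumination make the comparison fair for practical use, and well-separated cells limit bleaching before frame one. Averaging raw images evens out the illumination pattern and avoids reconstruction scaling, while focus lock prevents axial drift from posing as fading.

At the readout, the outline includes dark cytoplasm, but this dilutes the mean by a constant factor that cancels on normalization. Background subtraction removes the camera offset, and similar starting brightness means any small residual affects both dyes comparably. A dye might not lose 20% within 300 frames, but it would then outrank one that did. If neither did, both would have proved stable over that exposure. Fifteen cells across three coverslips could miss a slight difference, though that would matter little for this first choice of label.

None of these possibilities gives good reason to expect a misleading choice between the dyes. The measurement should be run as it stands.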